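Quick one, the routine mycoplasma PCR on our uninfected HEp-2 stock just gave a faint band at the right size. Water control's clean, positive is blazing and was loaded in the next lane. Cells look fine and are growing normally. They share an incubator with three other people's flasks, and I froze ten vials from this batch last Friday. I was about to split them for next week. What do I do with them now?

Quarantine them and retest before using them. Spillover from the positive lane is the likeliest explanation, but mycoplasma-infected cells often look and grow normally.

Today, rerun the leftover PCR product with several empty lanes between it and the positive. If the band disappears, it was a loading artefact. If it stays, it could still be carryover during setup, so run a fresh PCR on new supernatant from a dense culture, two to three days after feeding. Test it neat and at 1:10, since inhibition can make a real positive faint, and add a diluted positive control last.

Split them if they need it, handling them last with their own medium, and move them to a separate incubator or at least their own container. Tell the other three people you're checking a doubtful result, and put Friday's vials on hold.

If the rerun and fresh PCR are clean, carry on and release the vials. If the fresh sample is positive, discard the culture and its opened media, clean the hood and incubator, and have everyone test their lines. Treat Friday's vials as positive too, and restart from earlier or newly bought stock, since HEp-2 isn't worth curing. Another borderline result calls for an independent assay such as MycoAlert.

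If next week's work can't slip, thaw an older, tested vial today and keep it separate.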